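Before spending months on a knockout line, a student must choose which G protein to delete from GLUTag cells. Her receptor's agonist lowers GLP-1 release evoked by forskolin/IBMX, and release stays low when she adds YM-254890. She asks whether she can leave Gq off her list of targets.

Measured release equals stimulus-only release multiplied by the fraction the receptor lets through. Blocking Gq might raise that fraction, but YM-254890 itself lowers forskolin/IBMX-evoked release, even at 100 nM. The product can therefore stay low despite real rescue.

Hold the first factor steady by switching to 300 nM phorbol 12-myristate 13-acetate (PMA), whose response the inhibitor spares. Verify that sparing, and that the agonist still inhibits. Compute 100 × (PMA with agonist / PMA alone − 1) within each pretreatment. If inhibition weakens under YM-254890, Gq stays on her list.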